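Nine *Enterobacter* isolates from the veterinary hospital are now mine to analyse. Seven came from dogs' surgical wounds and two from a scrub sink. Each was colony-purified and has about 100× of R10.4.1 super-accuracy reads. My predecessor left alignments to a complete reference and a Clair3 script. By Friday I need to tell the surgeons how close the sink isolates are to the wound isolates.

I can't rely on that script alone. With `--haploid_precise`, good SNPs misread as heterozygous vanish, yet keeping every heterozygote would be worse. Anything erased in all carriers leaves me no position to revisit.

I'll therefore add BCFtools, merge both filtered site lists, and tally bases there in every isolate, recording N unless the strands clearly agree. I won't mask repeats that map uniquely at typical coverage. Mapping remains my default, but assembly wins in some organisms, so I'll request Illumina data to test both and confirm doubtful sink links using polished assemblies.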